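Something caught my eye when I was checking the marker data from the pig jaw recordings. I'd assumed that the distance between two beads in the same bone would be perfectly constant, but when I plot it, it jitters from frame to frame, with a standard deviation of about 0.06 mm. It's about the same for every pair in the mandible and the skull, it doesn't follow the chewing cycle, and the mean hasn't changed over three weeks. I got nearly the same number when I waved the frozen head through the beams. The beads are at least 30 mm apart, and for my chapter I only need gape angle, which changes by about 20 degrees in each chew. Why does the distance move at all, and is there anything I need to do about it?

Nothing is wrong, and you don't need to fix anything. The beads are staying put, and the jitter is ordinary measurement noise. Each bead covers only a few pixels in a grainy X-ray image, so its estimated centre shifts slightly in every frame, and those errors carry through to the 3D positions and the distance between them. A standard deviation of 0.06 mm is good for marker-based X-ray work, where about 0.1 mm is typical.

You have also done the checks that matter. A loose bead would make its own pairs noisier, a migrating one would shift the mean, and appreciable bone bending would follow the chewing cycle. Getting nearly the same number from the frozen head shows that you are seeing the precision of the system itself.

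For scale, 0.06 mm across 30 mm corresponds to about 0.1 degrees. Gape combines the errors from two bones, so expect roughly 0.1 to 0.2 degrees, provided the beads in each are reasonably spread out and not nearly in a line. That is about 1% or less of your 20 degree movement.

Carry on fitting rigid bodies with all the beads in each bone, and calculate gape from the mandible's rotation relative to the skull. If you want smoother curves, use a low-pass Butterworth filter run forwards and backwards. Around 20 to 25 Hz is a sensible starting cutoff for pig chewing, if that is comfortably below half your frame rate. Overlay the raw and filtered traces to make sure the peaks survive.

For the chapter, report 0.06 mm as your tracking precision, defined as the mean standard deviation of distances between beads in the same bone, using unfiltered data. It is also worth running the frozen head trial through the same gape calculation. Since that jaw couldn't move, the standard deviation of its angle gives you a precision in degrees, ready for any examiner who asks.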